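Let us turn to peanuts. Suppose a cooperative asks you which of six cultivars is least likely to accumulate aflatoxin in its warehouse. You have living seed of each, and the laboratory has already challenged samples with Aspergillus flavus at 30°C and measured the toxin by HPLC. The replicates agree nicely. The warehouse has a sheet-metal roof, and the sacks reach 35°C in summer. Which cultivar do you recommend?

You need another measurement before you answer. There are two living things in that dish, and each responds to temperature in its own way. The laboratory chose conditions comfortable for the mould, but nobody asked when the seed's defences give out. In maize, kernels that resist at 31°C can become as contaminated as susceptible ones at 35°C, because the fungus is still quite active there. That evidence is narrow, and it does not establish that peanuts behave alike. It does give you a reason to check.

So challenge all six cultivars at 30°C and 35°C in the same week. Match the moisture, isolate and incubation period, use at least three replicates, and then repeat the whole run. Include killed seed at both settings. If warming raises toxin only in the living seed, suspect weakened defences.

Now analyse the logarithms, including a cultivar-by-temperature interaction, and compare cultivars at each setting. Write down each cultivar's higher mean and favour the smallest. If all six are badly contaminated when warm, tell the cooperative that it needs other candidates.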